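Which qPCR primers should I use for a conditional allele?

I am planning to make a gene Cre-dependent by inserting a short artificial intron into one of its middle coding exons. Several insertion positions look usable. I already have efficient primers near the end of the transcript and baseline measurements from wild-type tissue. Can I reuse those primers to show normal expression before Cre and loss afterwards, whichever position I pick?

Distant primers count transcripts whether or not the targeted exon is complete. An artificial intron's donor can join the next native exon, omitting everything between them. Where this happens, it can affect some messages before Cre and essentially all after.

Pick a position where the exon's remaining length is not a multiple of three and its loss creates an early stop. Then add qPCR spanning that remainder and the next exon. If this reads lower than your distant assay, each relative to wild type, suspect skipping. Published outcomes vary and the rate is unknown, so check your own allele.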